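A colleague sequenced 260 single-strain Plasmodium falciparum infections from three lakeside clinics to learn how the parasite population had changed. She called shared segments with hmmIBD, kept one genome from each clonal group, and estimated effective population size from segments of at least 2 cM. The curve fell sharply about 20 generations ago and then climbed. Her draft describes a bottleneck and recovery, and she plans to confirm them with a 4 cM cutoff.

The draft's claim is premature. Even with accurate calls, IBDNe can dip near generation 20 partly because of segments whose common ancestor lived under 1.5 generations ago. Clone removal leaves siblings, and their long segments pass a 4 cM cutoff. Her planned check would retain them while making older estimates less precise or too low.

She should keep 2 cM and simulate a smooth history with her sample size, recombination rate and marker density, saving the genealogies. She should then delete true segments younger than 1.5 generations, along with calls overlapping them in the same pair. Fitting true and called segments before and after deletion separates relatives from calling error.

Field segments have no known ages, so she must divide each pair's total shared length by map length and prune at several thresholds reaching sibling levels, roughly 0.25 to 0.5. This unvalidated proxy needs calibration because overpruning can inflate recent estimates.

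Results differ among labs, so her simulations must check whether the explanation applies. Without independent evidence, she should report the broad trend and a possible artifact.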